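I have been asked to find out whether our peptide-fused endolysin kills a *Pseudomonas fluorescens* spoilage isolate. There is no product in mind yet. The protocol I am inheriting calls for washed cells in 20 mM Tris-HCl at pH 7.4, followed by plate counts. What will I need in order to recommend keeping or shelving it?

I need more than that buffer. One fusion fails against a *Salmonella* strain there, yet kills in HEPES or at pH 8.0. That isn't established for *Pseudomonas*, so I'll check.

I'll use 20 mM Tris-HCl and 20 mM HEPES, each at pH 7.4 and 8.0, with one enzyme dose and a temperature my isolate tolerates. I'll count survivors at 0, 3, 6 and 12 hours against matching enzyme-free controls, ignoring conditions where those die. Repeatable killing anywhere means I keep the protein. Otherwise, I shelve it.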